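Whenever something incidental pushes a measurement up, the group that has most of it will stand out for the wrong reason.

Take neurons, whose firing we estimate from flashes of a calcium indicator. In mouse hippocampal slices, cells that have switched on the gene Fos give less light per spike, and nobody knows why. In a living animal, their neighbours probably get an undeserved boost in any comparison of firing.

Or take mice with compressed spinal cords. Short, wide steps are scored as weakness, yet the stronger group can walk worse, probably because it is guarding against pain. The biology is unrelated, but both measurements have a second input.

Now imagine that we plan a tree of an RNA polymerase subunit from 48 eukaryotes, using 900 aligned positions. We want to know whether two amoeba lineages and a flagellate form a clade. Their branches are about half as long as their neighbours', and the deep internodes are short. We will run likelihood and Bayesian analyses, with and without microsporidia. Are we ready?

Notice that our candidates share something besides possible ancestry: they have changed little. If that feeds the score, they will look related regardless. Conservation would do for branch support what brightness does for apparent firing, or pain for apparent weakness, and we might announce a false lineage. But we have no electrode to give us the true answer, so our check can only raise or ease suspicion.

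A well-supported clade can be mere leftovers, sharing ancestral residues while their faster relatives are pulled elsewhere. So rank divergence without your tree. Count substitutions unique to each sequence at otherwise conserved columns. Then attach 100 random sequences, one at a time, by parsimony, since they favour divergent branches. Remove whatever draws 5% or more, and go round about four times, because extreme branches mask moderate ones. If our three keep coming out slowest, say that their grouping cannot be told from artifact, whatever its support.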